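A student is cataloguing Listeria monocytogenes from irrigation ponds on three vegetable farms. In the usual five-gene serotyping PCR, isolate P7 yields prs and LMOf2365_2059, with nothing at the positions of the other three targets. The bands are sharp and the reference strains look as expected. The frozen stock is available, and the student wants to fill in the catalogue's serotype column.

**Must P7 be 1/2b, 3b or 7?**
No. It could also be 4b of sequence type 782, which lacks LMOf2365_1900, or a 1/2a strain carrying LMOf2365_2059 but no longer lmo0737. Surface waters harbor both.

**Would singleplex reactions decide it?**
No. Those genes really are present or absent, so every rerun returns the same pattern.

**What should happen before the column is filled?**
Sequence P7 and see which references of known serotype share its core-genome cluster. Alternatively, use complete antiserum panels: O antigens distinguish 4b from 1/2b, and H antigens distinguish 1/2a from 1/2b.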